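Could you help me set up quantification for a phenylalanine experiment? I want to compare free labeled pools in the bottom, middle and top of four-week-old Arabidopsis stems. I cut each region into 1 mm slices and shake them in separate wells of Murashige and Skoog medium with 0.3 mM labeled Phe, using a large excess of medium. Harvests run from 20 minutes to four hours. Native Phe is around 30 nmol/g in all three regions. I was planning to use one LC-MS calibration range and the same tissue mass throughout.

One range and equal tissue masses are a sensible starting point. Upper tissue needs much lower standards when a stem is fed through its cut end, because the label must pass the lignifying base, which appears to consume much of it. Your regions are sliced before labeling and each meets the medium directly. No tissue lies upstream of another, so you have no reason to scale down the standards for the top.

1. Weigh equal portions into the wells, using at least three independent batches of plants. Include slices in unlabeled medium to measure natural isotope background.
2. At each harvest, rinse the slices quickly and consistently, then blot and freeze them. Process a briefly dipped sample as well to estimate label carried over on surfaces.
3. Extract every sample with the same solvent-to-tissue ratio. Add an internal standard whose mass differs from both the tracer and native Phe.
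4. Prepare one broad dilution series for labeled Phe and another covering native Phe around 30 nmol/g. Run an early and a late extract from each region, then extend the series or dilute extracts as needed.
5. Spike a known amount into extracts from each region to check that recovery and ion suppression are comparable. If they are, use the shared curves throughout.
6. Calculate nmol/g as extract concentration × extract volume ÷ fresh weight, allowing for any dilution. Calculate enrichment as labeled/(labeled + unlabeled).
7. Plot both quantities against time, and compare regions at matching harvests with plant batch as a block. Check the final medium to confirm that the supply stayed roughly constant.

You can read any differences as differences in how the slices take up and use Phe under the same external supply. They describe cut, fed tissue, so take care in extending them to intact plants.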